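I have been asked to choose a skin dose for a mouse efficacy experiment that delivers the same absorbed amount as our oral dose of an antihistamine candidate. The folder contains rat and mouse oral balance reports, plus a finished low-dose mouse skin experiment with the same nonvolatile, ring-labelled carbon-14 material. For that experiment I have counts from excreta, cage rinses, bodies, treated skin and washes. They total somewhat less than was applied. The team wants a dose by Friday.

Any label a mouse breathes out as CO₂ was absorbed first, and I see no air samples here. If I divide the target amount by an understated absorbed fraction, I will choose too high a dose.

Can the oral reports rescue me? No. Rats may exhale almost nothing when mice exhale appreciably, and oral mouse values do not cap dermal losses. Low volatility and ring labelling do not prevent metabolism. Roughly a quarter of absorbed label could be gone, making my dose a third too high. Evidence for that size is sparse, so I cannot use it as a correction or call all the missing label CO₂.

For Friday, I will report absorption as a lower bound and the dose as provisional. I will request a full-length repeat near that dose, with mice housed singly in sealed flow-through chambers and the sites protected. The air will pass through two isopropanol and then two 1 N sodium hydroxide traps on ice. I will add exhaled label to the absorbed sum before dividing.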